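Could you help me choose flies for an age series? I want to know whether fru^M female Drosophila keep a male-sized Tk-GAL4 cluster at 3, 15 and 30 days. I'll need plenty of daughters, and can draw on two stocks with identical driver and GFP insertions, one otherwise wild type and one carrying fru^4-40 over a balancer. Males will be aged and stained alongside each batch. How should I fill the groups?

A general fading of GFP with age should show up in your matched males, so that is already covered.

I'd look harder at drawing one experimental group from several kinds of parent. Offspring can share the allele you selected and differ in its counterpart, and if the counterpart affects the trait, the group mean will follow the mixture.

Your stocks would yield both fru^M/+ and fru^M/fru^4-40 daughters. Each has a single FruM-producing copy, yet only those over the deficiency develop the full male cluster. The others are incompletely specified, by a mechanism that hasn't been worked out. Pooling would pull the female mean down, and if the oldest group happened to contain more fru^M/+ flies, you could report a loss with age that never occurred.

Fill every age group from the deficiency stock, selecting against balancers so that each test female is fru^M/fru^4-40. If numbers run low, set up more bottles of that cross, and don't top up from the other stock or from a line with the hypomorphic fru^FLP. Make your males +/+, +/fru^4-40 and fru^M/fru^4-40, add females without fru^M, and write down both fru alleles for every brain you count.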